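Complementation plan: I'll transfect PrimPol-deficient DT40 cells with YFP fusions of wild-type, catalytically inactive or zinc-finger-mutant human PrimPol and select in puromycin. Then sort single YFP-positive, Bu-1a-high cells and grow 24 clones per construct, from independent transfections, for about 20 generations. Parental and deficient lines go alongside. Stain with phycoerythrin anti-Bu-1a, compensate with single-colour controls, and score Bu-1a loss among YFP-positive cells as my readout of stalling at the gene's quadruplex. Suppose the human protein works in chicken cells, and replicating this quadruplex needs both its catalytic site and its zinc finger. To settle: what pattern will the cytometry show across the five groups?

I start with what the stain records. Stalling at the quadruplex occasionally disrupts inheritance of the locus's active chromatin, producing heritably Bu-1a-low descendants. A clone founded by a high cell therefore accumulates variants according to its switching rate and number of divisions.

Could YFP persist without intact PrimPol? A rearranged integration or cleaved fusion could do that, and gating wouldn't reveal it. To change the pattern, though, it would have to affect much of the wild-type set, which seems unlikely across independent transfections. For the mutants, absent and inactive protein predict the same result under the stated assumptions. An anti-YFP blot showing full-length protein would support attributing their failure to the mutations.

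I also wonder what else separates transfectants from controls. YFP spills into the phycoerythrin channel only in transfectants, so that error wouldn't cancel, but the single-colour compensation addresses it, and all three constructs share the tag. Starting history wouldn't cancel either if the controls were old bulk cultures, so I would start them from single Bu-1a-high cells too. A difference of two or three divisions in twenty changes accumulated loss by only roughly 10 to 15%, too little to imitate rescue.

I expect parental cells and wild-type-complemented clones to remain predominantly Bu-1a-high, with little loss. Deficient cells, catalytically inactive clones and zinc-finger-mutant clones should all develop a substantial Bu-1a-low population, varying widely between clones because switches arise at different times. Only wild-type PrimPol should bring median loss back near the parental level.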